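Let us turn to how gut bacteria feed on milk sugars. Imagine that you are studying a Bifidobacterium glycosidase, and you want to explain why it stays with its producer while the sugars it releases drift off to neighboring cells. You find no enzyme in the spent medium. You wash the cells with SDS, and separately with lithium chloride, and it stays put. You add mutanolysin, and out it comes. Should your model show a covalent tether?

Before drawing one, repeat the experiment with the enzyme's sorting motif disabled, or with every sortase removed. Think of a ball caught in a net. Rinsing leaves it there and cutting the net frees it, yet it was never tied on. Proteins can likewise pass all your tests in cells without sortase. The evidence for this is narrow, so your mutant must tell you what happens in Bifidobacterium.

Put mutant and parent side by side, matching optical density times culture volume. Examine the medium, a buffer control, both washes and the wall digest. Does the mutant lose enzyme into the medium or washes? Then you have support for anchoring that depends on the motif or on sortase, even if the digest still contains plenty.

If the strains look alike, or you cannot make the mutant, ask whether the enzyme remains on purified walls after boiling in SDS. To see the tether itself, identify the peptidoglycan-linked peptide by mass spectrometry. With today's data, label your drawing "tightly associated with the wall."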